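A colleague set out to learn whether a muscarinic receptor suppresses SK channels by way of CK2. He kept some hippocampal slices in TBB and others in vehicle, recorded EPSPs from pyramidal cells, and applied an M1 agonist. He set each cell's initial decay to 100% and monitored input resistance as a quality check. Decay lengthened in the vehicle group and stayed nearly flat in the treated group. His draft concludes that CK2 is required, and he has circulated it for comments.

The conclusion needs a different measurement, because this result can appear whether or not CK2 is involved. TBB alone can lengthen EPSP decay by a third or more, and it continues to slow decay when SK channels are blocked, possibly through NMDA receptors. The treated cells may therefore have started with little scope for further slowing, even if the agonist inhibited SK as strongly as ever. Setting every baseline to 100% removes the evidence, and input resistance does not register the change.

The essential revision is to test the claim on apamin-sensitive current.

1. Prepare four sets of slices, incubated for at least an hour in vehicle, TBB (10 μM), the alternative CK2 inhibitor TMCB (10 μM), or the PKC inhibitor Go6976 (100–200 nM).
2. Obtain perforated-patch recordings with gramicidin (80 μg/ml) in potassium-based solution. Block sodium channels with TTX (1 μM) and KCNQ channels with XE-991 (10 μM).
3. Hold at −50 mV, depolarize to +10 mV for 100 ms, and measure the outward tail on repolarization.
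4. Take readings before agonist, during agonist, and after adding apamin (100 nM).
5. Express the SK current left in each cell as F = (I_agonist − I_apamin)/(I_baseline − I_apamin).
6. Give each inhibitor's difference from vehicle with its confidence interval. Expect roughly half the current to remain in vehicle, and a value approaching 1 when a necessary kinase is inhibited.

Results elsewhere are not uniform, so he should establish how far the problem affects his preparation before keeping the EPSP figure. That means comparing unnormalized baselines, applying TBB to fresh cells for 20–30 minutes, repeating the application after apamin, and seeing whether TMCB reproduces the block. Slowing that persists in apamin leaves the figure inconclusive.

Should F prove unaffected by TBB, the wording must still be cautious. Modest samples can miss a partial role, somatic recordings can miss spine regulation, and other receptors can signal through CK2.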